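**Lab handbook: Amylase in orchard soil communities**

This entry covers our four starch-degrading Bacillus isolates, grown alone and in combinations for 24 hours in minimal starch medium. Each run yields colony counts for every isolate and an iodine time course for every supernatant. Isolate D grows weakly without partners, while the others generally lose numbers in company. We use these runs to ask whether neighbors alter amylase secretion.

The usual calculation multiplies solo activity per cell by coculture counts. If activity saturates with density, this overcredits D and undercredits its declining partners, creating false interactions.

1. Convert readings to rates and confirm that they add in combined supernatants, correcting for dilution. Stop if they do not, because the prediction requires additivity.
2. Grow **every** isolate alone across its solo and coculture densities, with starch and harvest time unchanged. This step matters most, since strong growers can plateau too.
3. Boost D with graded doses of ultrafiltered, verified enzyme-free partner medium. Require one curve across donors, to show that density determines output.
4. Fit activity against density n as un/(K + n), with plateau u and half-saturation density K. Compare a proportional fit, because saturation is not guaranteed.
5. Sum the curves at coculture counts (P) and solo counts (S). Check S against the plain monoculture sum, and retain that benchmark because it may predict equally well.
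6. Report P − S (population change) and observed minus P (apparent secretion change) with propagated errors, because they can offset each other.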